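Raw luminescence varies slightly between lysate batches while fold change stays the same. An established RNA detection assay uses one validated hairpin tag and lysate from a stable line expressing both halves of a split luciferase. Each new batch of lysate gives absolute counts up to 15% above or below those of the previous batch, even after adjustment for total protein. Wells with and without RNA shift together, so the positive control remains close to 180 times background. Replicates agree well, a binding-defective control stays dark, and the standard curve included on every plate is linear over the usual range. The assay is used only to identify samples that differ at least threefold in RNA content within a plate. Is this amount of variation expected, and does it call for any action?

Yes, this is expected, and it needs no corrective action. A 15% shift between lysate batches is ordinary, because reporter expression and extraction vary a little with the state of the cells at harvest. Adjusting for total protein does not remove it, since active luciferase is not a fixed fraction of that protein.

Signal and background move together, so the batch effect cancels in comparisons within a plate. Your steady 180-fold window, dark binding control and linear standards show that the assay can comfortably resolve threefold differences.

Keep using one batch per plate and reading samples against that plate's curve. You would only need to look again if counts fell steadily over successive batches or the control ratio began to shrink.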